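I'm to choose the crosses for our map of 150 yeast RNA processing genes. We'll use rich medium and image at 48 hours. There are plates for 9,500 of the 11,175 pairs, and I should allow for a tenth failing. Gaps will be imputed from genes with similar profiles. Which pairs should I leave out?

Filling gaps by similarity means comparing incomplete lists, and only entries present in both count. Random omissions cut that overlap as coverage squared. This is probably why, with half or more of a map absent, fully crossing a random panel can beat scattering. Labs disagree about that, so on a small budget I'd check by masking a dense map each way.

Am I anywhere near that range? After failures I expect 8,550 scores, or about 77% coverage. Two genes will share roughly 88 partners, more than half of those possible. Scattering is the recommended design from 60% upward, and I clear that comfortably with the losses already counted.

I'll shuffle the full list, send the first 9,500 pairs to the robot, and impute the omitted and failed ones as usual.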